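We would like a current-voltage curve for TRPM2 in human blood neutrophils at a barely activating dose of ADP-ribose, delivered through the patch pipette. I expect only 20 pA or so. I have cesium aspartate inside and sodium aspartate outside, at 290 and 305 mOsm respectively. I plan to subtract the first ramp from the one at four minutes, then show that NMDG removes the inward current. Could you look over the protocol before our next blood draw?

That subtraction could give TRPM2 an outward rectification that belongs to an anion channel. While ADP-ribose diffuses in, dialysis also activates the so-called swelling-activated current, and your extra 15 mOsm will not prevent it. Anions as large as gluconate carry it, so aspartate cannot be presumed safe. Your NMDG control identifies only the inward current.

The essential change is to have 100 µM NPPB in every bath solution. An alternative is DCPIB at 10–20 µM. Do not use tamoxifen, which needs a couple of minutes to work and then produces large leaks.

Before committing, check whether your blocker alters TRPM2, ideally by activating the channel externally in amphotericin perforated patch. That configuration is practically free of the anion current, though the NADPH oxidase can start up unprompted. It cannot deliver ADP-ribose, so your main experiment must remain conventional.

Next, make gluconate the principal anion inside and out. Multiply each pipette ion's concentration by its squared charge, add the products and halve the sum. Keep this ionic strength close to 150 mM, and never trade salt for sugar, which strengthens the unwanted current. Include 100 µM free Zn²⁺ against proton current, checking that your signal tolerates it. Zinc leaves the anion channel working, and both zinc and calcium totals must rise because gluconate binds them.

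Then watch a few cells for the entire protocol. Be suspicious of outward rectification that builds over minutes, with instantaneous activation, no tail currents and a decline during steps beyond roughly +90 mV. That decline is stronger with low chloride, acidic pH or partial block, but contamination can occur without it.

Finally, change the bath to chloride at constant free divalents, correcting for junction potentials. Any increase in outward current points to incomplete block. Do this even with NPPB present, because its benefit in gluconate has not been well quantified and a few picoamperes matter at your signal size.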